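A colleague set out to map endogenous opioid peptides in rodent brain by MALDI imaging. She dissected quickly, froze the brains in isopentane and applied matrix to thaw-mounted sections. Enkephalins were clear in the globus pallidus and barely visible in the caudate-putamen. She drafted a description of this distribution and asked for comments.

The faint region may reflect digestion after death. Peptidases work until the tissue is frozen and probably recover on the slide, so even a quick dissection can leave one region bright and another nearly blank.

I would repeat the collection with heat stabilization. Preheat a conductive stabilizer to 95 °C, load the whole unfrozen brain and evacuate the holder. Begin the structure-preserving program for fresh tissue at a fixed delay, no later than a minute after decapitation. Let it finish, then freeze the brain and keep it at −80 °C. Many intact peptides should become severalfold stronger. Some drying and distortion will occur, which is acceptable at 150 µm but needs testing for much finer work.

The benefit depends on peptide and region, so include a few snap-frozen brains and divide fragment intensity by parent intensity within each region. Stronger parents with weaker fragments indicate real preservation. If she cannot obtain a stabilizer, she can still present the abundant peptides alongside those ratios, but she cannot call the blank areas peptide-free.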